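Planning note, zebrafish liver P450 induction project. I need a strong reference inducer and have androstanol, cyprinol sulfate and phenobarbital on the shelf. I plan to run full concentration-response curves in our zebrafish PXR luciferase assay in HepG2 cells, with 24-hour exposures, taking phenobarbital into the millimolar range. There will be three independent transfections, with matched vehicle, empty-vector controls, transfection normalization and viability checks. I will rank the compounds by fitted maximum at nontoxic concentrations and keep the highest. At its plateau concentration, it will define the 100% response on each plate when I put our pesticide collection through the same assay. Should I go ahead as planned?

We are measuring light from luciferase accumulated in HepG2 cells over 24 hours, which reflects compound entry, persistence and receptor activation together. Extra light could also come from endogenous human receptors, general promoter effects or luciferase stabilization, especially with millimolar phenobarbital. Those would appear in the empty-vector wells. Normalization covers differences in transfection, and the viability checks cover signals distorted by dying cells.

A weak response has another explanation. Cyprinol sulfate is a charged bile alcohol conjugate, and HepG2 cells express little of the main bile salt uptake transporters. It could be an excellent zebrafish PXR agonist and still look poor because little gets inside. Androstanol could likewise lose ground through metabolism. That would matter if we were ranking intrinsic efficacy at the receptor or predicting induction in fish liver.

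Here, though, we only need a compound that gives a large, reproducible, receptor-dependent signal in the same cells and conditions used for the pesticides. One that cannot enter those cells would be a poor plate standard, so passing over it is the right outcome. Adding a transporter might change the winner without making it any more useful. Nor must the winner be a full agonist, since a stronger pesticide can simply read above 100%.

Could phenobarbital win on an extrapolated maximum that it never reaches? We have full curves from three independent transfections, restricted to nontoxic concentrations, and the plan calls for dosing at a plateau. A curve still climbing at the toxicity limit would be obvious and would offer no such concentration.

None of these poses an appreciable risk to choosing a reference for this assay, so we go ahead as planned.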